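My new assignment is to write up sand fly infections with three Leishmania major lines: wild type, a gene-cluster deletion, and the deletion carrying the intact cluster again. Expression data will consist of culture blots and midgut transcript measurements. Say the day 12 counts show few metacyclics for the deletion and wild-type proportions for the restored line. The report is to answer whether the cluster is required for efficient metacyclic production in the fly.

The natural first move is to compare metacyclic proportions across the three lines, and that is right here. Culture blots and fly RNA can mislead when a single-gene add-back fails and someone calls the gene insufficient, since its protein may be undetectable in the gut. My question concerns the whole cluster, and returning it restores development. I have no failed rescue to explain and need no additional staining. I will present the counts and conclude that the cluster is required for efficient metacyclic production in sand flies.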